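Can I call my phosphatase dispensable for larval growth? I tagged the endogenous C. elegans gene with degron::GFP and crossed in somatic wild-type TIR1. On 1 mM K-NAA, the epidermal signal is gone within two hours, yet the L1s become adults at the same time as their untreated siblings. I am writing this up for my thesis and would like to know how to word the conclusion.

Best answer: Try IAA before you write that sentence. The same tagged strain can reach adulthood on K-NAA and arrest on IAA. Neither compound always wins, and quick loss of fluorescence won't tell you which gives the stronger phenotype. The reason is unknown, though the cells you imaged may not be the ones that matter.

Pour four sets of plates: 4 mM IAA, ethanol alone (1% if your IAA stock is 400 mM), 4 mM K-NAA, and no additive. Use the higher dose because, at least for IAA, 1 mM can miss phenotypes. Put your strain and its TIR1-only parent on each set. Follow 100 or more synchronized worms per condition through day four, and look at adult gonads too. Check GFP in several tissues after at least two hours.

If either compound repeatedly causes arrest while controls thrive, the phosphatase is needed. If both deplete it and development stays normal, write "no requirement detected," ideally backed by a null allele. Few targets have been compared, so nobody can give you the odds beforehand.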